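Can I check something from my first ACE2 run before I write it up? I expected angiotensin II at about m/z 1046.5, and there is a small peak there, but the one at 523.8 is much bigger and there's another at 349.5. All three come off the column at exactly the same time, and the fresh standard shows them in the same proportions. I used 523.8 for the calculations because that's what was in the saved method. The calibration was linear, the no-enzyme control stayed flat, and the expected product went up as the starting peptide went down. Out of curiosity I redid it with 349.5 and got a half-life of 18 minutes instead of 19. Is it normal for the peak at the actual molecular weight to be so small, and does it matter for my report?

Yes, that's normal, and your result stands. Electrospray usually puts more than one proton on a peptide, so all three peaks are intact angiotensin II (neutral monoisotopic mass 1045.5 Da):

1. The peak at 1046.5 is singly charged and is often weak.
2. The peak at 523.8 is doubly charged and, as your strongest, is the right one to quantify.
3. The peak at 349.5 is triply charged and makes a useful cross-check.

Half-lives of 18 and 19 minutes are in good agreement, so report the 19 from your saved method. You could write, "Angiotensin II was quantified using the doubly protonated ion at m/z 523.8." Include the enzyme and substrate concentrations, buffer and temperature, since the half-life depends on them, and note that it comes from one run.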